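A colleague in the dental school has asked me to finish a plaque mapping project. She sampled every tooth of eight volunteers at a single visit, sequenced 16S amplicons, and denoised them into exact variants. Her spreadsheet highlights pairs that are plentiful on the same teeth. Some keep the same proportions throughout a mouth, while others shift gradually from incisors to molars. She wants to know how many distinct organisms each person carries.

What catches my eye is that plaque is a biofilm, where unrelated bacteria attach to and feed one another. Two species could therefore keep a ratio as flat as two genes on one chromosome. Meanwhile, incisors and molars could favor strains that carry the same two 16S copies in different proportions. Neither of her patterns tells me what shares a cell, so I need genomes, and fortunately oral bacteria are well covered.

First I'll nominate strongly correlated pairs within each mouth. I'll look at counts and proportions, since depth can create correlation in one and normalization in the other. Next I'll classify both members against the Human Oral Microbiome Database and calculate their identity to each other.

Most of my effort goes into running local BLAST against whole genomes of both assigned taxa and their near relatives. For each genome, I'll record the best hit spanning the whole of each variant. A collection with one 16S sequence per species would hide the copies I'm looking for.

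If both variants match exactly at different loci in a genome and covary tightly, I'll merge them, noting any gradient as a possible strain mixture. If each fits a different taxon and matches the other's genomes poorly, I'll keep two organisms, even with a perfectly steady ratio. My yardstick for "poorly" is the divergence among copies in those genomes, usually about 1% or less. Such pairs might interact or just like the same teeth, and correlation can't say which.

Close variants that no genome holds together stay open, with totals given both ways. Draft assemblies often collapse rRNA copies, and these strains may never have been sequenced.

Finally, I'll compare each merged pair's read ratio with the genome's copy ratio and look for teeth where one variant is abundant alone. The error rate of all this is unknown, and a reference only shows that sharing is possible. For any critical pair, I'll ask her to sequence isolates from that volunteer.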